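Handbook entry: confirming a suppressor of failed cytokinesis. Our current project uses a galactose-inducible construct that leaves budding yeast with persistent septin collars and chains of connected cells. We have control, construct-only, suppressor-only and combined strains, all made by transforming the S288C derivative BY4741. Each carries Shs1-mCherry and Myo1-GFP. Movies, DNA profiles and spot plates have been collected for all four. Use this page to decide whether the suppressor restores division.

1. Compare movies, DNA profiles and growth directly across the four existing strains. They share the S288C background, which already makes full-length Bud4, so all three assays describe the same unrepaired cells. Extra strains are needed in W303, where truncated BUD4 is often repaired for septin imaging. That repair can alter suppression: under DMA2 overexpression, hyperactive Tem1 restores septin clearance and growth with either allele, but division by cytometry only with the truncation. BY4741 involves no such choice of allele.

2. Confirm that the construct-only strain fails to divide and that the suppressor-only strain behaves normally. These are your baselines for rescue.

3. Classify collars as split, cleared or persistent, because septins can leave the neck without forming two rings. Record myosin constriction separately.

4. Look for rebudding, which distinguishes failed cytokinesis from mitotic arrest.

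5. Check the DNA profiles. A returning 1C peak indicates division, while accumulating 4C indicates replication without separation.

6. Report colonies as evidence of proliferation, since they take days to form. If constriction and the 1C peak also return, conclude that division is rescued.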